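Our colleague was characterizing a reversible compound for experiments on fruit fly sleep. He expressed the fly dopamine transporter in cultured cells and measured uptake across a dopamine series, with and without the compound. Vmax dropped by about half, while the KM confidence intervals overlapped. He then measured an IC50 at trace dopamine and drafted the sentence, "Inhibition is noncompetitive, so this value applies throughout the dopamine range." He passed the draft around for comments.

The sentence needs another experiment, because overlapping KM intervals can hide an uncompetitive component. If dopamine makes this transporter accumulate facing inward, and the compound favors that state, IC50 could be roughly threefold lower at high dopamine. That size comes from limited serotonin transporter evidence, and the fly protein may have a different slowest step, so he should test it directly.

He should run full inhibition curves side by side at KM/20, KM and 5KM, keeping uptake linear and preincubation identical to the saturation assay. He should then calculate IC50(low)/IC50(high) with a confidence interval. A tight interval around 1 supports his sentence. A ratio near 3 suggests mixed inhibition, and one near 20 suggests uncompetitive inhibition.

Fitting 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]), gives apparent constants for the resting and saturated transporter. With Vmax halved, KM relative to control should be 0.5 + 0.5Kiu/Kic. If his intervals include both that value and 1, they cannot decide the mechanism.

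Meanwhile, the draft should say "apparently noncompetitive" and note that IC50 may fall severalfold at high dopamine.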